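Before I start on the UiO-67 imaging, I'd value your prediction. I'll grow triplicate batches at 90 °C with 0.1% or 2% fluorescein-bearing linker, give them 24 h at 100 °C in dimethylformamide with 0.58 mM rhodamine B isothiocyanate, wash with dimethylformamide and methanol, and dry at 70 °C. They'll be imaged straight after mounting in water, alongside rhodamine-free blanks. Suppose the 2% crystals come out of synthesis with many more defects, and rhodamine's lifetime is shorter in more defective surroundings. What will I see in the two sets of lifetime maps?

Lifetime probing is most straightforward in solutions and permeable specimens, where the dye reaches its surroundings without altering them. Your crystals need to be comparably accessible and stable.

Access is imperfect, because rhodamine is bulky relative to UiO-67's windows. It will probably favour surfaces and defect-rich regions, so the maps may not represent intact interiors. That still samples the environments you want to compare, and any self-quenching from greater uptake in the 2% crystals would reinforce the difference.

Could loading itself add defects? To erase the contrast, it would have to damage the 0.1% crystals enough to overwhelm a large initial difference. That is unlikely with dilute dye in dimethylformamide only 10 °C above the growth temperature. Water is a greater threat to UiO-67, but drying from methanol and imaging immediately after mounting limit the exposure.

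I expect shorter rhodamine lifetimes in the 2% crystals and longer ones in the 0.1% crystals across your batches, with variation within and between crystals and possibly brighter rims. Excite rhodamine selectively and use your blanks to confirm that fluorescein contributes little. The shift will rank the samples by defectiveness, though it won't give you a defect count.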